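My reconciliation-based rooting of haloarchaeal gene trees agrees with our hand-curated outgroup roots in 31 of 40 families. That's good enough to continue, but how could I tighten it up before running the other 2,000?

If you're using parsimony, start by raising the transfer cost to 5, holding duplication at 2 and loss at 1. This tends to improve roots even when transfer is common. Heavy transfer still pulls them toward the tips, so also root every tree by minimal ancestor deviation (MAD), which uses branch lengths. Reconcile the MAD-rooted trees and prefer that root above roughly 0.05 transfers per leaf, or 0.1 for very reliable trees, unless rates vary strongly among lineages.

Then look at the nine disagreements and compare the score of your curated root with that of the best root. A tie or near tie means reconciliation can't resolve the root. A strong preference for a distant root deserves a closer look.

Gene tree error also matters, because reconciliation treats every wrong branch as a real event. For families with weak branches, generate 1,000 ultrafast bootstrap trees in IQ-TREE, saving them with -wbtl, and run ALE or AleRax. Both average over alternative topologies and estimate event rates from the data. If you'd rather stay with parsimony or MAD, root 100 bootstrap trees per family.

Where the disagreement is strong, recheck the outgroup. Haloarchaea have acquired many bacterial genes, and their acidic proteins differ in composition from those of most outgroups, so some curated roots may be wrong. Try a closer outgroup or a mixture model such as LG+C20+F+G. If several conflicts involve the same lineage, suspect the species tree or its root. Families acquired more than once from bacteria should be split into separate haloarchaeal clades before reconciliation.

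Avoid tuning until all 40 agree. Your 78% has a 95% confidence interval of roughly 62 to 88%, so gaining two or three families proves little. Choose your settings, then test them on about 20 fresh families, including some large and patchily distributed ones, since those with good outgroups are probably the easier cases.

For the full run, record a support value for every root and whether MAD and reconciliation agree. I'd accept roots with about 80% support or more, and carry the alternatives forward for the rest to see whether your conclusions depend on them.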